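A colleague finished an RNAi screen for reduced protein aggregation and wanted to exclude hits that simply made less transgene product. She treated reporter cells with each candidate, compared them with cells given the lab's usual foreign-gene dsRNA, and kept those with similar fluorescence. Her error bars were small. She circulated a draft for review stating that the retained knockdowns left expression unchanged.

Matching signals arise when neither dsRNA affects expression, but also when both lower it equally. A foreign-gene control can do that through one short host match, and small error bars cannot distinguish these cases. Evidence on how often it happens is sparse, so she should test her reagent.

The essential addition is a comparison with untreated cells and a second, unrelated dsRNA under identical induction. She should check both strands of each control for 19-nucleotide host matches, then measure per-cell intensity and percent positive across independent experiments. Each control's ratio to untreated needs a confidence interval.

Agreement well within tolerance supports her baseline. Equal reductions suggest a general dsRNA effect and call for dose-matched controls. If only her original is low, she should multiply hit ratios by its ratio to untreated, then retest survivors against a validated replacement in both reporter and aggregation lines.

Until then, the draft should say that the hits were indistinguishable from this particular dsRNA, whose neutrality has not been tested.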